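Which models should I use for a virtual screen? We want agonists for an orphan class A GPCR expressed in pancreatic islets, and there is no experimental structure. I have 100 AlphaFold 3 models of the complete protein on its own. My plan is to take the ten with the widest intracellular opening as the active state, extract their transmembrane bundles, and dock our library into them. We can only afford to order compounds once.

Regenerate the models before choosing any. Ranking by width may select those in which AlphaFold 3 has pushed the receptor's disordered C-terminal tail into the effector cavity. Even a low-confidence tail can stand in for a G protein, and extracting the bundle preserves whatever distortion it caused. That distortion could extend to the pocket you dock into.

See whether your ten favorites contain an inserted tail more often than the others. There is no dependable figure for how much this matters in a given receptor.

Next, end the input just after helix 8 and run 20 seeds with five models each. Make sure helix 8 folds and that moving the cut slightly changes little. In both ensembles, measure the Cα distances 3.50 to 6.36 and 5.58 to 8.47, plus two across the ligand pocket, using active and inactive relatives as references.

Choose docking models from the shortened set. Any that remain open are only candidate active states, since training bias can also produce opening. Assay a few compounds you already own, if any score well, before spending the budget.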